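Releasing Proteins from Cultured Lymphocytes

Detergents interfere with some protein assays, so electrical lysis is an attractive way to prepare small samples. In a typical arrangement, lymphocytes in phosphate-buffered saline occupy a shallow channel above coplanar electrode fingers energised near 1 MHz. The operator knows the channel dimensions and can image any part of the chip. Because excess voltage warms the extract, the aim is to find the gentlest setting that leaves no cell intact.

Calibrate during continuous perfusion. Motionless cells are repelled from the electrode edges by negative dielectrophoresis and shelter over the weak-field centres, so watching them can exaggerate the voltage needed. Flow forces them through the edge fields repeatedly.

At a fixed speed, reduce the amplitude in roughly 1 V steps, comparing outlet with inlet after several transit times and cooling between runs. The threshold is the last amplitude at which arriving cells disappear without accumulating on the array. It rises with speed and must be determined for every flow rate used.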